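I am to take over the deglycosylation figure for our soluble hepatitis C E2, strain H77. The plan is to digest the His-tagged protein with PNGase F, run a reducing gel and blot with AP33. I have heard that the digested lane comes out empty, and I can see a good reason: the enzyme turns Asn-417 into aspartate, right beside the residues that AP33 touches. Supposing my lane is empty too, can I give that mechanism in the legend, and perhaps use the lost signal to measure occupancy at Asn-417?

No to both. I can count on the observation itself. AP33 detects untreated and EndoH-treated soluble H77 E2 on a reducing blot and misses the PNGase F product, even though Coomassie shows the protein moving from about 65 to 35 kDa.

My explanation is plausible but unproven. A new negative charge might disturb the epitope, but the stripped protein might also transfer poorly. An occupancy assay would rest entirely on that guess, and since the enzyme acts all over E2, I couldn't assign the loss to one site anyway. Nor can I write that AP33 requires the sugar, because it binds without one.

Here is what I will do.

1. I will prepare equal amounts of untreated, mock-digested and digested E2. The mock gets the same buffers and heating without enzyme.
2. I will stain one gel with Coomassie, including a lane of PNGase F alone. The enzyme also runs near 35 kDa, so I need to know how much of that band it supplies.
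3. I will load the three samples twice on another gel, leave it unstained and transfer both sets together.
4. I will probe one set with AP33 and the other with anti-His.

If anti-His finds the digested band and AP33 doesn't, the protein reached the membrane and recognition failed. Even that would not identify the residue responsible. If both probes miss it, I will look into transfer before saying anything about binding.

The legend will report what each probe detects, and the discussion will offer the change at Asn-417 as one possible reason. I am dropping the occupancy assay and building the figure from the AP33 blot, the tag blot and the stained gel.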